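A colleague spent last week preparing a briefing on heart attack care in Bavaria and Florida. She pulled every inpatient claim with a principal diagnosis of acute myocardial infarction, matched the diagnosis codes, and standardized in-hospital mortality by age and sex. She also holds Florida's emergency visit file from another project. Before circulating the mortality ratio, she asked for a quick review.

Restore Florida's emergency department deaths first. Germany normally bills a death shortly after arrival as an inpatient stay, while American hospitals may bill an outpatient visit. Matching codes therefore leaves Bavaria penalized for fuller recording.

Count deaths without admission that list infarction first, E, and add them to both inpatient deaths, D, and inpatient cases, N, giving (D + E)/(N + E). Restandardize and report both ratios. If the emergency file proves unusable, exclude all same-day stays, including survivors, from deaths and cases in both regions.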